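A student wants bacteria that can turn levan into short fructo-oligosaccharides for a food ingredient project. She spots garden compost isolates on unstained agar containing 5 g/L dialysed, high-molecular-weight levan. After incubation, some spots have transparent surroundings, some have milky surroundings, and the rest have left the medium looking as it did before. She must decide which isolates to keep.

**1. How do zones arise on these plates?**

Enzyme diffuses outward, so digestion falls with distance. Partial cutting by endo-levanase can make levan agar cloudier, while clearing probably requires the longer fragments to be hydrolysed too.

**2. Which isolates should she keep?**

She should keep both the milky and the transparent ones, recording them separately. Choosing only transparent zones could discard strong producers of the very fragments she wants. Evidence for the clouding is limited to one enzyme and one levan, and secreting isolates may differ, so she should check a pilot plate chemically before fixing her rule.

**3. How does she make that check?**

She melts plugs at 100°C from beneath the growth, each zone, its border, distant agar and a non-degrading control. She spots 0.5 µL on thin-layer silica beside levan, fructose and short fructan standards, develops twice in chloroform, methanol and water (90:65:15) in a fume hood, and stains for sugars. An oligosaccharide ladder missing from distant and control plugs supports endo-cleavage, whereas fructose alone suggests exo-cleavage.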